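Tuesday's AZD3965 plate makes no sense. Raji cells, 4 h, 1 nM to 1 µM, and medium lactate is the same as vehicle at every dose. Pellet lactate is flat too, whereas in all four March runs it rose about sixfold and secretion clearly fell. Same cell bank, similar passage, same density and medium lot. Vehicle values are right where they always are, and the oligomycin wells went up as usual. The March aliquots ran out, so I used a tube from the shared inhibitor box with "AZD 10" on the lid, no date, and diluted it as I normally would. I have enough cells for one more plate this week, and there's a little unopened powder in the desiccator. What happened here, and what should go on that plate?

The tube is by far the likeliest culprit. Flat pellet lactate means MCT1 wasn't inhibited, while your vehicle and oligomycin wells show that the cells and assay behaved. There are three plausible explanations, in this order.

- It holds a different compound. "AZD" could just as well be AZD8055, AZD6244 or AZD2281.
- It is a working dilution. If "10" means 10 µM and you assumed 10 mM, your top dose was only 1 nM.
- It has degraded or precipitated, although it would have to lose nearly all its activity to do nothing at 1 µM.

Fresh stock fixes all three. Check the powder's label, let it reach room temperature before opening, and make it up to 10 mM in anhydrous DMSO. If there's too little to weigh accurately, dissolve it in the vial using the stated mass.

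Keep the March density and 4 h incubation, match DMSO throughout, and run these in triplicate, measuring both medium and pellet lactate.

- Include vehicle, oligomycin and cell-free medium as controls.
- Run fresh AZD3965 at 1, 10, 100 and 1,000 nM.
- Add 1 µM AR-C155858 as an independent MCT1 inhibitor, if you can borrow some.
- If wells remain, test the shared tube at a nominal 1 µM.

Wash the cells into fresh medium at dosing so that existing lactate doesn't mask the drop. If cells run short, prioritise vehicle and fresh drug at 100 nM and 1 µM. Freeze a spare untreated pellet too.

If the fresh stock restores the roughly sixfold rise, write off Tuesday's plate and carry on. If it fails while AR-C155858 works, suspect the powder or its preparation, and check it by LC-MS or replace it. If nothing works, blot that pellet for MCT1 and MCT4, since MCT4 bypasses the drug, and thaw a new vial.

Meanwhile, pull the mystery tube from the shared box, and store your new stock as dated, single-use aliquots at −80 °C.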